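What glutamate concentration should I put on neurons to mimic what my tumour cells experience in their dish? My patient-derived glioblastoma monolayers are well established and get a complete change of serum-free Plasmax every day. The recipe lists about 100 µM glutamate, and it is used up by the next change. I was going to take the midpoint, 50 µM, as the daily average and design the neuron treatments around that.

Your average may be nearer 6 µM. Such monolayers can strip out glutamate within about 3 hours, so assume 100 µM at feeding, roughly 30 to 60 after an hour, and almost none for the last 21 hours. A next-day sample shows only that the supply was consumed, without revealing how quickly.

Other groups' experience is mixed, so assay your medium at 0, 0.5, 1, 2, 3, 6 and 24 hours beside cell-free wells. Divide the starting concentration by the corrected early hourly fall to estimate the pulse's duration, then design your treatments around that pulse.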